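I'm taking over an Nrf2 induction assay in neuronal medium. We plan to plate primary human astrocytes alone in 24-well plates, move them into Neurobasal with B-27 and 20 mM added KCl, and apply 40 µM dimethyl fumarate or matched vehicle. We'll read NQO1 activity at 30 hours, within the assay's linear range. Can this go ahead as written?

Moving cells into another cell type's medium makes me ask whether the liquid itself will drive the pathway. A sphingosine kinase inhibitor can look weak in culture, possibly because serum hands cells the enzyme's product anyway.

To hide my activator, the medium would have to push the controls close to their ceiling. Advanced DMEM/F12 with N-2 can do that to astrocytic Nrf2, with no help from cAMP or GDNF, and Keap1-directed drugs then look inert in co-culture.

Our base, however, is Neurobasal with B-27. With this KCl supplement and astrocytes alone, the baseline rises little and dimethyl fumarate still induces NQO1. These are the very conditions I would have switched to. The plan can run unchanged, with 40 µM drug for 30 hours and induction calculated against matched vehicle.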